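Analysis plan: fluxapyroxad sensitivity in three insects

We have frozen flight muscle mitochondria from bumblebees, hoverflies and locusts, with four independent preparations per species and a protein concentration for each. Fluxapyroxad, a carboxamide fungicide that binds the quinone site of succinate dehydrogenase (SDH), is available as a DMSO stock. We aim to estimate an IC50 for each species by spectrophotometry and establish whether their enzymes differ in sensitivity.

The primary measurement will be succinate:cytochrome c reductase with no added quinone. The customary dichlorophenolindophenol assay supplies decylubiquinone, which competes with the fungicide and could inflate each species' IC50 by a different, uncertain amount.

Preparations will be diluted to similar uninhibited SDH activity, because IC50 depends on activity and equal protein does not guarantee it. Reactions will contain 20 mM phosphate (pH 7.5), 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone, without antimycin. After preincubation with succinate and then fungicide at constant DMSO, we will add 50 µM oxidized cytochrome c and record at 550 nm.

We will subtract the rate in 10 mM malonate and fit v/v0 = 1/(1 + ([I]/IC50)^h), with vehicle rate v0 and slope h.

Every titration will be repeated with 20 mM glycerol-3-phosphate replacing succinate, which bypasses SDH but shares native quinone and complex III. A roughly tenfold or greater rise in IC50 will attribute inhibition to SDH. Similar values will be reported as possibly involving complex III. Estimates will apply to these assay conditions only.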